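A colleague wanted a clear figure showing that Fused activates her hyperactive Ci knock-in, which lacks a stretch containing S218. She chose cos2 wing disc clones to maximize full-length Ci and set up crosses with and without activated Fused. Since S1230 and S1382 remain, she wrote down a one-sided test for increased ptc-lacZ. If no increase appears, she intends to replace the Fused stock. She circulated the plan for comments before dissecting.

Her prediction counts the surviving sites and overlooks the lost one. Without Cos2, Fused tends to leave Ci missing a site cluster unchanged or to inhibit it, however hyperactive the variant is otherwise. A good stock could therefore fail her test.

She should judge the stock with dose-matched wild-type Ci, whose activity should roughly double in cos2 clones. She should test the border-normalized difference two-sided and add smo clones retaining Cos2, where her deletion may respond strongly. Running both backgrounds also checks the reversal, which still has limited support.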